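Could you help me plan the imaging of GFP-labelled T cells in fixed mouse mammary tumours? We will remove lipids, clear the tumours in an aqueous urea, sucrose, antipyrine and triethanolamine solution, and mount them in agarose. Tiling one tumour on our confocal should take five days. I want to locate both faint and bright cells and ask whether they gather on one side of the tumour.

First find out whether your GFP will last five days. In aqueous-cleared mouse spinal cord, regions imaged late in plain medium are dimmer than those imaged early. If tumours behave likewise, you could miss faint cells on the side scanned last and call it immune exclusion.

Adding 1% (w/w) EDTP (Quadrol) reduces that fading in cord. Whether it helps in tumours is an open question, so test it before committing a whole specimen.

1. Cut neighboring slices from a spare, delipidated tumour.
2. Make two fresh batches of your matching solution, one plain and one containing 1 g of EDTP per 100 g. Put one slice of each pair in each.
3. After one hour, image marked fields and record the settings.
4. Keep the slices under run conditions for five days, giving them the full light dose you plan to use.
5. Image the same fields with identical settings.
6. Divide each field's final signal by its own one-hour signal, and compare these fractions between media.

The division is the step that matters most. EDTP makes GFP in cleared mouse brain slices roughly 40% brighter within an hour, so a treated slice could finish brighter while having faded just as fast. Comparing final images alone would not tell you which had happened.

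If the treated slices do not retain a larger fraction, cut the light dose or shorten the scan, for example with coarser sampling. In that case, EDTP is worth keeping only if it brightens the cells enough for you to turn the exposure down.

If they do retain more, confirm tumour size and refractive index with the additive present. Then scan your tumours at low exposure, with 1% EDTP in the matching solution and 2% agarose made from that solution.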